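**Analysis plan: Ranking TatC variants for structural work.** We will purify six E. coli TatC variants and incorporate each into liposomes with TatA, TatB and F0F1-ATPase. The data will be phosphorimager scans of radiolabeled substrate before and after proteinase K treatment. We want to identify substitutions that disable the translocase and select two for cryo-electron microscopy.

**Prerequisite.** Ranking requires a working wild-type reference. The listed proteins and phospholipids give essentially no transport without the glycolipid MPIase, so every variant would appear disabled.

**Preparation.** We will make one batch of donor liposomes carrying purified E. coli MPIase and dioleoylglycerol at 25% each relative to phospholipid. Donors will supply one fifth of each sample's phospholipid, giving 5% of each additive. Fusion will use three rounds of freezing, thawing and sonication, followed by 0.4 µm extrusion.

**Outcome.** Activity will be loading-corrected protected substrate divided by input. Full-length precursor will count, since transport can occur here without signal cleavage.

**Acceptance.** Wild-type protection must collapse with a protonophore, detergent during digestion, a twin-lysine signal, or omission of TatABC or F0F1. Because the MPIase requirement rests on limited evidence, we will also check it using donors with dioleoylglycerol as the sole additive.

**Selection.** Variants will be ranked relative to wild type across independent preparations. Low absolute activity is expected, but no variant will be called inactive unless wild type clearly exceeds its controls.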